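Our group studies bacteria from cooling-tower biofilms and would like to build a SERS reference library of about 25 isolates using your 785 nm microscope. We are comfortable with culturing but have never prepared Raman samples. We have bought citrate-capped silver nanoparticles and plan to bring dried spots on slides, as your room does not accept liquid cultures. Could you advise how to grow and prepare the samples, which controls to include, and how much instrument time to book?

I'd book one half-day pilot with three isolates, then about six half-days to measure all 25 from three independent cultures each. Consistency matters most, because these spectra largely reflect purines and other small molecules released by the cells, which vary with growth and handling.

1. Grow everything on one medium, such as R2A at 28 °C, for a fixed time, perhaps 48 to 72 hours. Record any exceptions for slow growers.
2. Suspend colonies without picking up agar, wash three times in sterile ultrapure water (5,000 g, five minutes) and adjust to an OD600 of about 1. Avoid saline and PBS, which alter aggregation and leave crystals.
3. Pellet 1 mL and resuspend it in 50 µL of water. Mix a portion with an equal volume of colloid at a fixed time after washing. In the pilot, also try colloid concentrated tenfold by centrifugation, since commercial stocks are often too dilute.
4. Dry three 2 µL spots per culture on aluminium-covered slides, as glass fluoresces at 785 nm. Measure the same day.
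5. Check silicon at 520.7 cm⁻¹, then start with a 50× objective, about 1 mW at the sample and 5 to 10 seconds, covering 400 to 1800 cm⁻¹. Collect 15 to 20 positions per spot. Reduce the power if broad bands grow near 1350 and 1580 cm⁻¹.

Each session, include colloid with water, colloid with the final wash, an uninoculated medium blank and a reference strain such as E. coli K-12. In the pilot, also measure cells without silver to reveal pigment bands and fluorescence. If you have Pseudomonas aeruginosa, try it at two or three culture ages alongside a pyocyanin standard, since this pigment can dominate dried spots at some growth stages despite washing.

Randomise isolates across sessions, and test the library on whole cultures left out of training. Buy enough of one colloid lot for the project and refrigerate it without freezing.

Please agree containment with us before bringing slides. Cooling towers can harbour Legionella and other pathogens, and drying does not reliably kill them. If inactivation is required, validate it and use it throughout, since it changes the spectra.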